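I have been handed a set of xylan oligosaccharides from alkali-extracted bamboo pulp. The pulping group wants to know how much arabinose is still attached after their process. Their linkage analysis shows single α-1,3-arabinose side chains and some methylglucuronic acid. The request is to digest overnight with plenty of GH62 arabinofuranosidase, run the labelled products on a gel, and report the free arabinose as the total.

The linkage suits GH62, but I also need to ask what sits next door. A single arabinose can resist when the neighbouring xylose carries arabinose or glucuronic acid, even overnight with excess enzyme, so my total could come out low. GH51 can still remove these residues. I will digest separate aliquots with each enzyme and compare both with undigested material. Bands that only GH51 shifts will suggest crowded arabinose. Findings differ between labs, so I will first try our enzymes on standards with known isolated and adjacent side chains.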